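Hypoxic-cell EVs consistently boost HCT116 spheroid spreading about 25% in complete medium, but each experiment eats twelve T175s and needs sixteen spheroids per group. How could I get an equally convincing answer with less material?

Try lowering the serum first. Complete medium probably has your controls spreading near their limit, and replicate numbers fall with the square of effect size: a 40% boost with the same relative scatter needs six or seven spheroids instead of sixteen. Pilot 0.5, 1 and 2% EV-depleted serum, with complete medium as the positive control.

Next, cut noise and volume. Grow uniform spheroids in round-bottom low-attachment plates, discard outliers before treatment, and normalise each to its starting area. Dosing in 50 µL in collagen-coated half-area wells halves EV use compared with 100 µL, and a short titration may save more.

If low serum doesn't widen the effect, those savings still apply in complete medium. Spend the material on at least three independent preps with matched normoxic EVs, which convinces more than extra spheroids from one.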